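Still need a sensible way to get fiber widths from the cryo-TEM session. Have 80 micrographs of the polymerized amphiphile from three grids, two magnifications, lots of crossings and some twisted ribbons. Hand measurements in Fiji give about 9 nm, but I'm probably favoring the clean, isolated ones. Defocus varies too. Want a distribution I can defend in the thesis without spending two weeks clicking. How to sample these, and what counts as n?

I'd let a sampling grid choose the fibers and measure about 200 to 300 of them, which should take a day or two. For any claim about the material, n is the number of independent preparations. If all three grids came from one batch, that's one preparation with three technical replicates, which is fine for a descriptive distribution as long as you say so.

- Use the higher magnification for widths, provided 9 nm spans at least 15 to 20 pixels. Keep the other as a separate check.
- Exclude micrographs only for stated reasons such as drift, bad ice or extreme defocus, then randomly pick about ten per grid and hide the filenames.
- Overlay a randomly offset grid in Fiji and measure where fibers cross its lines, spaced to give roughly eight to ten hits per image. This samples in proportion to fiber length, so describe the distribution as length-weighted.
- Skip hits within about two widths of a crossing or inside an unresolved bundle, and log them. The excluded fraction shows how much your measurement leaves out.
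- Draw a perpendicular profile averaged over 10 to 20 nm of fiber, and use one edge rule throughout, such as half depth between the fiber and background. A macro that saves each line and profile cuts most of the clicking.
- Treat twisted ribbons as their own class. Measure the widest point near each hit, plus the crossover spacing, because their projected width changes along the twist.

Estimate defocus with CTFFIND and plot width against it. If there's a trend, phase-flip the images or restrict the defocus range, since the fringes shift the apparent edges.

Report a histogram, the median and interquartile range, each grid's median, and the numbers of measurements, micrographs, grids and preparations. For a confidence interval, bootstrap whole micrographs within grids, because neighboring fibers aren't independent. Finally, remeasure 30 positions blind to establish repeatability, and compare the new median with your 9 nm to see how much the selection mattered.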